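Stripe assays are meant to reveal which embryonic neurons respond to a guidance protein. I read that a dose sufficient to repel one population can leave a second spread evenly, although fivefold more traps it on the stripes. So apparent indifference may just mean that I tuned the test to a touchier response.

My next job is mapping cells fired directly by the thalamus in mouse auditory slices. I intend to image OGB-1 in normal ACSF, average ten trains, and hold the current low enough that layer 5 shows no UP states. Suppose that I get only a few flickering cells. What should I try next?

I would again be letting the touchier response pick the dose. Bursting is my repulsion, direct spiking my trapping, and I would underestimate the thalamus's reach. But I can't just copy the fivefold increase, because network spikes would flood the picture.

The evidence is thin, but UP states here often take less current than short-latency spikes do, so backing off loses both. I should go up until UP states come reliably, probably at 50–100 μA, then suppress them with ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, leaving out phosphate and sulfate. I'll map in that solution at the same current, provided that the bursts are gone and the early field potential is intact.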